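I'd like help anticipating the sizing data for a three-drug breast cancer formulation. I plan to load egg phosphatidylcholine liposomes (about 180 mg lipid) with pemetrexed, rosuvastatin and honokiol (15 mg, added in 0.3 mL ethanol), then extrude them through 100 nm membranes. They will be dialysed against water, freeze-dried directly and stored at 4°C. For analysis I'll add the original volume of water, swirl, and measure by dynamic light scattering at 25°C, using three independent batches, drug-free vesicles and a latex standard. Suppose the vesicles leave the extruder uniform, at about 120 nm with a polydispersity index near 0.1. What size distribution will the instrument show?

Your vesicles leave the extruder at about 120 nm, but the instrument sees them only after dialysis, freezing, drying and rehydration, so it helps to follow them through those steps.

Dialysis removes the ethanol, unencapsulated pemetrexed and much of the free rosuvastatin, while honokiol stays largely in the bilayer. Moving into water may cause some osmotic swelling and leakage, but that should change the diameter only modestly. It also removes any small solutes outside the vesicles, so they enter the freeze-dryer with nothing to protect them.

As ice grows, it packs the vesicles tightly together. Drying then strips water from the headgroups, and without a sugar glass to keep the membranes apart, they rupture and fuse into stacked sheets. Egg phosphatidylcholine is very susceptible to this, and the drugs are unlikely to substitute for a protectant. Adding water and swirling is then much like hydrating a lipid film: you get large, often multilamellar vesicles, with no step to bring them back to 120 nm. Much of the water-soluble drug trapped inside will also escape.

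Even a small fused fraction would dominate the measurement because large particles scatter so strongly, and here I expect most of the lipid to be affected. The largest particles may settle or exceed the instrument's range, so even the reported size could understate the change.

Expect a cloudy suspension with a broad, probably multimodal distribution. Roughly, the Z-average will be several hundred nanometres to a few micrometres, with a polydispersity index of 0.4 to 1 and perhaps a small residual peak near 120 nm. The drug-free vesicles should enlarge too, while the latex reads correctly. To preserve the size, include sucrose or trehalose at about 3 to 5 g per gram of lipid, on both sides of the membrane, and keep it in the dialysis medium. Measure an aliquot before drying, and recheck drug retention afterwards.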